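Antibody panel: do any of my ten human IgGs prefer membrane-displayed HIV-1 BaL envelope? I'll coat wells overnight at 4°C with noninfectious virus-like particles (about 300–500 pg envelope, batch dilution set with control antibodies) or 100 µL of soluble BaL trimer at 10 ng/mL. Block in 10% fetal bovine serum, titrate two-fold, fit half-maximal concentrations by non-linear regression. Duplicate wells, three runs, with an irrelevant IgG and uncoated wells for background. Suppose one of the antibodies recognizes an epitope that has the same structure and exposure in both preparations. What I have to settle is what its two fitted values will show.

A half-maximal concentration reflects apparent affinity, provided that binding does not appreciably deplete the antibody and detection remains linear. Under those conditions, the amount of coated antigen sets the plateau height without moving the midpoint.

The first possible exception is depletion, since the wells receive different amounts of envelope. The soluble coat supplies 1 ng, roughly 2.5 fmol of trimer or at most 7 fmol of sites. In 100 µL, that is about 70 pM, against roughly 20 to 35 pM for the particles. Half occupancy would consume at most about 35 pM and 10 to 18 pM of antibody, respectively, and incomplete adsorption lowers both figures. The difference is only a few ng/mL of IgG. It could produce a shift approaching two- to threefold for an exceptionally tight binder, but is minor for midpoints of several hundred picomolar or more.

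The second is avidity, which could favor particles regardless of epitope. A large shift would require a substantial share of spikes to lie within an IgG's reach of about 15 nm. HIV particles typically carry only around ten spikes, roughly 60 to 70 nm apart on average, so bridging is limited even allowing for some clustering. Particles engineered for dense display could differ, but nothing here indicates that. The soluble trimer is also sparse, since 1 ng spread over about a square centimeter gives a spacing of a few hundred nanometers. Binding should therefore be mostly monovalent in both formats, and any bridging within a trimer would be available in both.

The two fitted values should be approximately equal, giving a ratio near one, within about a two-fold dilution step, even if the maximum signals differ. This antibody should show no preference for membrane-displayed envelope. A reproducible, severalfold lower value on particles for another antibody would reasonably indicate a difference in epitope presentation, with extra caution only if its midpoints fall to around 10 ng/mL or below.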